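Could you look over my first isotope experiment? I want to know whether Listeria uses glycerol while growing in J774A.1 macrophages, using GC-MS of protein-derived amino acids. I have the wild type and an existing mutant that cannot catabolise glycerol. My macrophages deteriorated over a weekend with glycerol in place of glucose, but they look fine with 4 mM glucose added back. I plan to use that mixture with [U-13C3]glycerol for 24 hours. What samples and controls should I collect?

Change the medium and timing first. Even 2.5 mM glucose can leave host and bacteria unlabelled, so your mixture risks healthy cells and a false negative. A short exposure is the better way to protect them.

Keep your usual growth medium until infection. Then wash and feed with glucose-free RPMI, 20 mM [U-13C3]glycerol and 2 mM glutamine, making sure no later feed restores glucose. Stop at around six hours.

Run both strains this way. Include a wild-type infection with tracer plus glucose to compare viability, bacterial counts and labelling, since the inhibition is sparsely documented and its threshold is unknown.

Collect host and bacterial protein separately. From spectra corrected for natural abundance, obtain percentage excess as 100 × Σ(i × fᵢ)/n, where n counts carbons and fᵢ is the share of molecules with i labelled.

Direct use should put wild-type enrichment well above the host's, with the mutant more than tenfold below the wild type. Two blank fractions are uninformative, and a positive result will not quantify use in glucose-fed cells.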